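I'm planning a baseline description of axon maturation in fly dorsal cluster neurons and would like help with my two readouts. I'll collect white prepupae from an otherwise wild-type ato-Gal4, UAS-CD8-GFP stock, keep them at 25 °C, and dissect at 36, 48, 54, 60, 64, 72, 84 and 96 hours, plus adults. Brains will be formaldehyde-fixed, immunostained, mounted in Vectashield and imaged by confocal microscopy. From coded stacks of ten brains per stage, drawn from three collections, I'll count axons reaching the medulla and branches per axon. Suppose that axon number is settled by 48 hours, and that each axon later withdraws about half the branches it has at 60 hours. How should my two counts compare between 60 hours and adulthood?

Axon number should be about the same at 60 hours and in adults, while branches per axon should fall by about half. A brain with, say, 12 axons reaching the medulla and eight branches on each would mature into one with 12 axons and about four branches on each.

The counts separate because they measure different steps. Which axons reach the medulla is already settled by 48 hours, and withdrawing side branches leaves the parent axon in place. Your 64 to 96 hour samples will show when the pruning happens. Since each stage uses different brains, compare stage means with the brain as the replicate.

Could the membrane GFP itself shape the pattern? CD8-GFP is a largely inert marker that outlines fine branches well, and every stage has the same genotype. To create a twofold loss, it would have to damage or stop labelling half the branches while sparing their axons, which is very unlikely for a stable protein that spreads through the membrane. You can describe the result as normal branch refinement on a fixed set of axons.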